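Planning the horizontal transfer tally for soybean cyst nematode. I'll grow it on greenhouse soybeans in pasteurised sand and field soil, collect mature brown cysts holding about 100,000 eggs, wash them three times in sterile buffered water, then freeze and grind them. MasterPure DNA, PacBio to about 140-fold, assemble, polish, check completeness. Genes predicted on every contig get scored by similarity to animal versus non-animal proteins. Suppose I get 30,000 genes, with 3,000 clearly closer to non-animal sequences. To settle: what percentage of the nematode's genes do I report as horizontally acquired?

I can't report a percentage from these data. The 3,000 genes are 10% of the predictions, but that is only the fraction that looks non-animal in an unscreened assembly, and it probably overstates horizontal transfer by a wide margin.

Brown cysts are dead female bodies that have been lying in soil. Bacteria and fungi colonise the wall and the interior, and root fragments can cling to them. Pasteurising the substrate doesn't keep a greenhouse pot sterile, and three water washes won't remove organisms inside a cyst. Grinding whole cysts puts all their DNA into the library.

The amounts are enough to matter. At 140-fold coverage of a nematode genome of roughly 120–160 Mb, a 4 Mb bacterium supplying just 1% of the sequence would reach about 40–50-fold coverage and assemble well. It carries roughly 4,000 genes, so even partial prediction of that one genome could account for most of my tally. Those genes would score as non-animal just as true transfers do. Polishing won't remove them, and a completeness check can look excellent with foreign contigs present.

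Cyst nematodes do have real acquired genes, including cellulases and pectate lyases, so discarding every non-animal hit would also be wrong. I need to classify whole contigs by taxonomic content, GC and coverage, and remove those belonging to microbes or soybean. Each remaining candidate should be linked to clear nematode genes by long reads spanning the junctions, at normal nematode coverage. Spliced transcripts and orthologues in related nematodes would add support, and gene trees are needed to establish a foreign origin. Sequencing released, surface-cleaned eggs or hatched juveniles would reduce contamination at the source.

The percentage to report is the validated transfers divided by the gene count of the cleaned assembly. Both numbers have to be recalculated.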